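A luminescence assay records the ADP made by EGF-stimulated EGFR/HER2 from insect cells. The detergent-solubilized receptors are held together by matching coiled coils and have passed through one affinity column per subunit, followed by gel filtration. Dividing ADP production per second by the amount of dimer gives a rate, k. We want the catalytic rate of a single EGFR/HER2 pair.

ADP also comes from EGFR homodimers, which can remain about half of such preparations. Suppose a fraction f of dimers is EGFR/HER2 and the rest are EGFR homodimers. An average dimer contains 2 − f EGFR molecules and f HER2 molecules. Their ratio R, measured by quantitative mass spectrometry, therefore gives f = 2/(R + 1).

Independent activities add, so k = f × k_pair + (1 − f) × k_homo. Measuring homodimers under matching conditions yields k_pair = [k − (1 − f) × k_homo]/f.

Test this calculation by replacing EGFR's dimerization arm, which selectively disrupts homodimers and spares HER2 phosphorylation, then remeasuring composition and rate.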